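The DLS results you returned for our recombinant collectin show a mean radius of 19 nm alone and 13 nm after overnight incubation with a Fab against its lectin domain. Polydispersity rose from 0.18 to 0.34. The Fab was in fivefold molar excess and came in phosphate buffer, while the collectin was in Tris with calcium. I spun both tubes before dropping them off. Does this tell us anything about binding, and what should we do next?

These results don't tell us whether the Fab binds. Binding would usually leave the radius similar or make it larger, but the mean from a mixture can fall whether or not a complex forms.

The likeliest explanation is free Fab. DLS reports an intensity-weighted average, and a Fab of about 3.5 nm radius need contribute only about a tenth of the scattering to pull 19 nm down to 13 nm, raising polydispersity as it does so. That is especially plausible if your excess was calculated per lectin domain.

The buffer mismatch is the other concern. Phosphate can precipitate calcium, which could alter the lectin domain and its epitope, and your spin may have removed precipitate along with protein. Large Fab-collectin aggregates would also have been lost. Actual dissociation of the collectin is possible, but less likely.

I would proceed as follows:

1. Look at the existing intensity distributions. A component near 3 to 4 nm supports free Fab, although DLS may not resolve it cleanly.
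2. Exchange both proteins into the same buffer, such as 20 mM Tris pH 7.4, 150 mM NaCl and 2 to 5 mM calcium chloride.
3. Incubate collectin alone, Fab alone and the mixture for an hour at room temperature, keeping each protein's concentration constant. Use about 1.2 Fabs per lectin domain, and save samples before and after spinning to check for losses.
4. Run all three on a Superose 6 or similar size-exclusion column in that buffer, then run the fractions on SDS-PAGE. Fab moving into the collectin fractions demonstrates binding even if the collectin peak barely shifts. Include a nonreducing gel, since reduced Fab chains can run near some collectin chains.

If material is scarce or the complex dissociates on the column, use BLI or ELISA with immobilised collectin and a Fab titration. Include an irrelevant Fab, and compare calcium with EDTA to see whether the epitope is calcium dependent. I would keep DLS for checking aggregation.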